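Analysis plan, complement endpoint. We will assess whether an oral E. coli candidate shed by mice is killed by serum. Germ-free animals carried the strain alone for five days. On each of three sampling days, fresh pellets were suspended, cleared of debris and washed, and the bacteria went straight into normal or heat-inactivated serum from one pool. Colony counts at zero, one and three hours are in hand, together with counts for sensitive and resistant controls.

The usual approach reads survival from a single preparation, which can mislead when that preparation is an LB culture, because cells killed after LB may multiply in serum after growth in minimal medium or the gut. Our bacteria passed from feces to serum without culture, so no broth has altered their state. We will therefore analyze the counts as usual. After checking the controls, we will calculate F = CFU(t)/CFU(0) for each day and serum. Values below one in normal serum alone will indicate complement killing of cells from these mice.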